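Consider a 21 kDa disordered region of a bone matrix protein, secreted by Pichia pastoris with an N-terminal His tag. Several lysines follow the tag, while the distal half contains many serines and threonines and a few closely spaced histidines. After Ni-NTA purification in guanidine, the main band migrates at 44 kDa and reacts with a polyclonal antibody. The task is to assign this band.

The lysines lie between the tag and everything else that could explain the result. A yapsin cut there would release a tagless fragment that retains antibody epitopes, sites for O-mannosylation and a histidine cluster. Its glycans can more than offset the lost mass on a gel, and it may bind nickel even in guanidine. Native histidines are the probable cause of such binding, although confirming this requires mutating them. A truncated glycoprotein is therefore a leading candidate.

First compare anti-tag and anti-target blots, ideally including a construct tagged at the opposite end. Search a stained gel for the small tagged piece, which may escape blotting. Most importantly, sequence every major band by Edman degradation, including the highest. Multiplying the number of residues from the observed start to the construct's end by 110 Da gives an approximate upper bound on polypeptide mass. Periodic acid–Schiff staining and α-mannosidase digestion, with an enzyme-only control, then test for glycans.

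Reserve the term "full length" for a band with evidence for both termini.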